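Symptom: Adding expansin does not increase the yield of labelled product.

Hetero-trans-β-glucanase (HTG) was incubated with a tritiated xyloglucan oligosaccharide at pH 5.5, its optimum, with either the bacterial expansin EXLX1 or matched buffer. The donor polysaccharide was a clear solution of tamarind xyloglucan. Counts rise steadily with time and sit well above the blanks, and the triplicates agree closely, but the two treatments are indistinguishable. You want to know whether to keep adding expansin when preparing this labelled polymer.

Likely cause: Nothing has gone wrong, because this reaction gives expansin nothing to loosen.

A negative result at the enzyme's optimum deserves suspicion when the donor is insoluble cellulose. On paper, for example, EXLX1 can appear useless to HTG at pH 5.5 yet help at more acidic or more neutral values, so those assays need paired reactions across a pH range. Your donor, however, is dissolved xyloglucan. Expansin is thought to help by making packed cellulose chains accessible, and chains in solution are already within the enzyme's reach. Equal yields are the expected outcome, and you do not need a pH series to explain them.

Action: Finish the ordinary comparison. Subtract the inactivated-enzyme blank from each count, divide by the incubation time, and report the difference between the mean rates with its confidence interval. Record that there was no detectable stimulation with soluble xyloglucan at pH 5.5. Continue making the polymer at that pH and leave the expansin out. Reopen the question if you change to a cellulose donor.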